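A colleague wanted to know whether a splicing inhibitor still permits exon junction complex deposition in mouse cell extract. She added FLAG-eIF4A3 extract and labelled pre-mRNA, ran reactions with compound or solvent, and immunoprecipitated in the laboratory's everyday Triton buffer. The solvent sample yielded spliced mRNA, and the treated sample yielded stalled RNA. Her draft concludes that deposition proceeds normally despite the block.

The conclusion is premature. An inhibitor can trap spliceosomes that have recruited eIF4A3 but never clamped it onto RNA, and this buffer would recover those too.

She should split fresh reactions and supplement one half with 1% Empigen BB, from bead binding through the last wash. This detergent releases loosely associated eIF4A3, whereas the ATP-bound clamp secured by MAGOH–Y14 holds. She should also run reactions containing FLAG-Y14 from the outset. Although Y14 is attached to RNA indirectly, it recovers spliced mRNA under these conditions, so a UV step is unnecessary.

Stalled RNA retained by both baits in Empigen would support her claim. A band seen only with eIF4A3 in the everyday buffer would indicate recruitment. A 3′ splice-site mutant with a first exon of about 15 nucleotides provides a useful recruitment-only control.

This behaviour is known qualitatively from human extracts and one substrate family. She should therefore compare solvent-control mRNA recovery across the two buffers to learn how much her mouse system loses.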